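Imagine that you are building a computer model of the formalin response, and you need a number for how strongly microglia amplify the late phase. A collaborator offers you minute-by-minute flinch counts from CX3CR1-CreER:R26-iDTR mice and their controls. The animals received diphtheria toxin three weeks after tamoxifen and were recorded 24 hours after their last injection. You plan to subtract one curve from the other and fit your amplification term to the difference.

Now, which cells does that difference represent? Microglia were missing, certainly. But so were the macrophages in the dorsal root ganglia, which stay vulnerable through those three weeks and can themselves promote pain. Your term would probably absorb both effects, and we have no measured correction to apply.

You might answer that only the late phase should change. Well, depleting macrophages with clodronate can do that too, so the shape of the curve won't identify the cell.

What helps is that the two populations come back at different speeds. Call the last injection day zero. On day two, both are depleted. On day three, the ganglia have refilled and the spinal microglia are still largely gone. So ask for a cohort given formalin and recorded on day three.

That window rests on sparse evidence, so also ask for stained cord, ganglia and paw skin from those very mice. Divide each cell density by its control value. You want a low ratio in cord and about one in the others. Then fit your term, remembering that it includes brain microglia and assumes the replacement macrophages behave normally.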